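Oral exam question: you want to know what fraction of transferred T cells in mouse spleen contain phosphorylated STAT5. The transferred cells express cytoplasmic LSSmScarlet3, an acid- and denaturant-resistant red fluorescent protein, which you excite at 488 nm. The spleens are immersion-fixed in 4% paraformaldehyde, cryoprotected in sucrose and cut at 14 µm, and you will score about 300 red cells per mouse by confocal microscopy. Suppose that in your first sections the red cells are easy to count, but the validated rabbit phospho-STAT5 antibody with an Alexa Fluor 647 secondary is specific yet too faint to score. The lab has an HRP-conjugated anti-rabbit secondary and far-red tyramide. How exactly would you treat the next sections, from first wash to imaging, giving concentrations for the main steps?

The red cells are already countable and the antibody is specific, so I need more far-red signal without losing the cells that form my denominator. Tyramide should provide tenfold amplification or more. I would leave antigen accessibility alone, since adding heat retrieval could damage the reporter.

The routine next step would be quenching endogenous peroxidase, especially in spleen. But 3% hydrogen peroxide is about one molar, whereas the tyramide reaction needs about half a millimolar. For similar incubation times, that is a two-thousandfold difference in exposure. Resistance to acid and denaturants does not establish resistance to oxidation, so quenching risks erasing dim cells and biasing the fraction. The reaction itself should be far gentler.

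What would quenching buy? Erythrocytes and granulocytes will deposit some tyramide, but the radicals react within roughly a micrometre or less. I am scoring nuclei about five micrometres wide, inside T cells with negligible peroxidase, mostly in white pulp. Confocal sectioning should separate those from bright neighbours. Spectral overlap is also minor with sequential excitation.

I would therefore omit the quench. Wash three times for five minutes in PBS, permeabilise with 0.3% Triton X-100 for twenty minutes, retaining any permeabilisation the validated stain requires, and block for an hour in 5% goat serum with 1% BSA. Apply primary overnight at 4°C at its validated dilution, wash three times, and add HRP secondary at 2 µg/ml for an hour, without azide. Wash three times, then develop for seven minutes in 2 µM tyramide with 0.0015% peroxide. Wash thoroughly, stain with 1 µg/ml DAPI, mount in aqueous medium, and image sequentially at 405, 488 and 640 nm. Include a no-primary section to set the nuclear threshold, and compare red cell counts with an untreated adjacent section. With 300 cells, sampling error is at most about three percentage points. I am fairly confident this will preserve the reporter and make the nuclei scorable.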